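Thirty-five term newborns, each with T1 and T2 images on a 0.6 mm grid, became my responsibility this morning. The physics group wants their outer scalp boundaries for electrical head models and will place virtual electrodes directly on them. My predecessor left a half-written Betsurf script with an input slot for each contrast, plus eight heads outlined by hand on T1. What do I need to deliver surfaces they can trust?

An electrode sits at one spot, so I care about the worst patch of scalp. An average below 0.6 mm could coexist with a patch misplaced by a centimetre.

That makes filling both input slots a poor default. T2 can roughly double Betsurf's error on a newborn's scalp, perhaps because the skin edge is less distinct in that image. Dropping it should remove much of the excess, yet severe isolated misses can remain. Simple thresholding tends to shrink those considerably at little cost to the mean.

So I will divide each T1 histogram at the value maximising w0 × w1 × (m0 − m1)², where the w terms are the two parts' voxel fractions and the m terms their mean intensities. I will fill the head axially, coronally and sagittally, then keep its single-voxel border.

This preference rests on little data. I will score it and T1-only Betsurf against the outlines, recording mean, 95th-percentile and maximum distances both ways, while remembering that T1 outlines may flatter T1 methods. T2 stays out unless the same check shows a benefit.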